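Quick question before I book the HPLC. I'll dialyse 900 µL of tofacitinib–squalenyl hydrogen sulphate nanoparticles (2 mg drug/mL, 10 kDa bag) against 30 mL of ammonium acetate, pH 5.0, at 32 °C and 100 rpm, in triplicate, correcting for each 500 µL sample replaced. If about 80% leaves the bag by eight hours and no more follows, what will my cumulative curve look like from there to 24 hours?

I start with 1.8 mg of drug, so 80% release puts about 1.44 mg into 30 mL, or roughly 48 µg/mL. Once transfer stops, the corrected curve can only move if something removes drug from the bath, changes its volume or distorts the measurement.

The buffer is my first suspect, since the drug sits in it warm for a day. Tofacitinib has a hydrolysable cyanoacetamide group, and an assay for the parent compound would read breakdown as falling release. To lose five percentage points between eight and 24 hours, though, I would need a half-life of roughly a week. Tofacitinib is mainly vulnerable to alkali and oxidation, and pH 5 at 32 °C is gentle, so I expect little loss. Ammonium can compete with protonated drug for the sulphate groups, but that influences how much is released, which is already given.

Then I consider the bag, vessel and any escaped squalenyl sulphate. Could they take drug back out of solution? They would need to capture roughly 90 µg late in the run to cause the same drop. This fairly polar, partly protonated drug is well below its solubility, and any modest adsorption should mostly have happened by eight hours.

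Finally, I think about handling. Each sample removes about 1.7% of the bath's drug, which the correction adds back. Evaporation is uncorrected, and losing 1.5 mL would lift the apparent release to about 84%, but a sealed vessel makes that negligible.

I expect a flat plateau at about 80% from eight to 24 hours, with a few points of assay scatter. The raw concentrations will step down slightly with each replacement while the corrected total stays level. I would keep the vessels capped and book the HPLC.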